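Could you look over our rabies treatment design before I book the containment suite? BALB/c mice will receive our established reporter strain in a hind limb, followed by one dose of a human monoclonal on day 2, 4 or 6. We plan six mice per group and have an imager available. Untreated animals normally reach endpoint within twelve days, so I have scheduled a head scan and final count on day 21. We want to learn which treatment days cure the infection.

The most important change is to book months of housing. A single dose can hold disease back without ending it, even in immunocompetent mice. Virus may persist in the limb behind a clear head scan and surge two to three weeks after dosing. Deaths can follow five to ten weeks after infection, so your day 21 count could greatly overstate cures.

1. Extend observation to about four months, with humane endpoints throughout. Mice with impaired immunity can succumb around three months. Give early good health little weight, since both delay and protection produce it.

2. Establish by imaging when virus enters the nervous system, and make sure your treatment days fall on both sides. Analyze each separately. Expect days 2 and 4 to beat day 6. Support for a later dose ever doing better is slim, but labs get mixed results, so check the ordering and the relapse pattern with your antibody and dose.

3. Measure serum half-life. The fraction remaining is 0.5^(days since dosing/half-life). A 13-day half-life leaves about half at two weeks and a third at three, and virus can break through at those levels.

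4. Scan the limb, spine and brain of every mouse repeatedly. Increase welfare checks when brain signal appears or rises, because illness may be days away.

5. Add a treated group lacking adaptive immunity. This shows how much time the antibody buys without that help. Matching rebound times in your BALB/c mice would suggest failed host control.

6. Include an Fc-disabled version that neutralizes equally well. Losing effector functions can sharply reduce survival, which potency assays won't reveal.

7. Test survivors' brains by quantitative RT-PCR. Imaging can miss fewer than roughly 10,000 viral transcripts per microgram of RNA, and healthy mice can carry viral RNA beyond four months.

Consider larger groups too. With six per arm, even a hypothetical split of two survivors against six gives a two-sided Fisher P of about 0.06.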